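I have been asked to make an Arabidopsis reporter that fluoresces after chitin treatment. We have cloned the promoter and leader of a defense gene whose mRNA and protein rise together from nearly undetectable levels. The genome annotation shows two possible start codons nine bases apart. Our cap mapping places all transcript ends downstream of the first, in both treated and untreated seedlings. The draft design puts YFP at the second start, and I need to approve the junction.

Two nearby starts make me pause over resting background. That becomes a problem when both lie on the same mRNA and induction depends on ribosomes switching from the first to the second. Shifting the first out of frame does not catch ribosomes that scan past it. For such a leader, I would try a strong context at the first start together with about 15 nucleotides of spacer and the frameshift.

Here, though, the transcripts begin after the first annotated start under both conditions. Ribosomes never encounter it, so there is no switch between these two codons. The rise in mRNA also accounts for the rise in protein. Strengthening a codon that is absent from the message would catch nothing, and inserting bases there could disturb transcription.

I will approve the ordinary fusion, keeping the native promoter and leader and beginning YFP at the second start. After sequencing the junction, I will compare mock and chitin treatments in several independent lines, and check that reporter mRNA follows the endogenous transcript.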